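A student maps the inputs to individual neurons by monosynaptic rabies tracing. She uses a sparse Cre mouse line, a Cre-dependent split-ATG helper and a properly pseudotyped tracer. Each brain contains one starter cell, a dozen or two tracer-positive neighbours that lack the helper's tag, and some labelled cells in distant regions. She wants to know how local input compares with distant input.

**Can she count every tag-negative neighbour as an input?**

No. Even split-ATG helpers can leak enough TVA receptor without Cre to admit tracer while the tag stays undetectable. These cells can rival one starter's local inputs.

**What should she measure and subtract?**

She should count local cells (B) in several identically injected no-Cre mice with matched survival, then calculate (mean local − mean B)/mean distant. Distant counts stay unchanged, once controls prove clean there.

**Which conclusions can she keep?**

She can keep those that survive subtracting the highest control count from each brain's local count.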